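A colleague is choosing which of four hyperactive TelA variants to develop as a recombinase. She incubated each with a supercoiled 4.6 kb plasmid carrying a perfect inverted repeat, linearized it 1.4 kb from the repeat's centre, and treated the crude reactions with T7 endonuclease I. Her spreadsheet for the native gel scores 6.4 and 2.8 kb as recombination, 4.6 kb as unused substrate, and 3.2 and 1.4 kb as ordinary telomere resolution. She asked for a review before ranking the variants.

This scoring could put the best recombinase last. Junctions that hyperactive TelA makes at a perfect inverted repeat come out of even a brief T7 endonuclease I digest mostly as single arms, consistent with four-strand cleavage. Most of her junction signal will therefore land at 3.2 and 1.4 kb, where she credits it to telomere resolution. The 6.4 and 2.8 kb bands capture only a minority, and further junction product is hidden under the substrate.

She should first run the linearized reactions without nuclease and purify each slow species. Each then needs a digested lane and an untreated lane, with digested unreacted linear plasmid alongside to exclude cutting of the site itself. If both controls are clean, conversion to 3.2 and 1.4 kb supports calling that species a junction. She can then compare variants by the share of DNA in those slow bands before digestion.

A fixed correction factor would not rescue the spreadsheet, because the proportion of two-arm products can differ between mutants. The pattern is known only from one lab's qualitative gels, so she should check every variant.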